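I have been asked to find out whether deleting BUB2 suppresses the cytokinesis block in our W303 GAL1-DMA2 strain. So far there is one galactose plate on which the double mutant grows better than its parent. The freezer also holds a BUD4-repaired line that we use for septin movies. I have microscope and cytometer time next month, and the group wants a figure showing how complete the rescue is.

Above all, I need to run this with both BUD4 alleles. That means wild type, GAL1-DMA2, bub2Δ and the double, each with repaired BUD4 and with W303's own truncation. The repair can change suppression. Hyperactive Tem1 lets DMA2 overexpressors clear septins and proliferate either way, yet they divide by FACS only with the truncation. Losing Bub2 also activates Tem1, so I could face the same thing. An all-repaired set might understate rescue, while repaired movies beside unrepaired FACS might exaggerate it. A bud4 deletion is no shortcut, because it permits clearance without any suppressor.

I will put the same Shs1-mCherry and Myo1-GFP into all eight and spot them all, including uninduced controls. Those matter because full-length Bud4 can hurt even before induction, as it does when Dma2 is tethered to spindle pole bodies.

All eight also go through FACS. I will arrest in G1, add galactose 30 minutes before release and sample into the second cycle. If 1C comes back, they divided. If 4C builds up, they replicated without separating.

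For movies, I need frames about every two minutes of the four repaired strains and at least the truncated GAL1-DMA2 and double mutant. Each collar gets called split, cleared or persistent, since rescued cells often lose septins without making two rings. Constriction, normally four to five minutes after splitting, gets its own column. Rebudding will tell me that a cell failed cytokinesis and was not simply stuck in mitosis.

Once I have confirmed the block in each background, I will assemble clearance, constriction, division and growth within each, then compare. Constriction without 1C would point to septation or separation. Our plate only shows proliferation over days.

The figure will say which steps recover with which allele. I cannot predict that, as the mechanism is unknown and some suppressors work with intact BUD4. My claims will stop at W303.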